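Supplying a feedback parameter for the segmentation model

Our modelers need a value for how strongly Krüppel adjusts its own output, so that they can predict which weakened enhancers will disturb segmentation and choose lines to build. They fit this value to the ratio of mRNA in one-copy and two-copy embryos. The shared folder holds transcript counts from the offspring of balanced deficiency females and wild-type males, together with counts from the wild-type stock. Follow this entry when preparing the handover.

1. Mark any fit to the existing counts as provisional. The two groups had different mothers, and a multigene deficiency in the mother can change the egg enough to raise zygotic transcription. The model would credit that rise to feedback and could predict that damaging enhancer changes are harmless.

2. Look up what else the deficiency deletes. Genes used in oogenesis add to the concern, although finding none does not settle it.

3. Before fitting, collect embryos from deficiency fathers and mothers of the control genotype. These provide the model's input because their eggs match those of the controls. Enlarging the old dataset would only tighten the interval around a possibly biased value.

4. Repeat the original cross alongside, so that the parental effect is measured under the same conditions. Do both crosses for any mutant that constrains the model, since a consistent direction can still bias absolute ratios.

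5. Compute R = mean one-copy count / mean two-copy count for each cross, and express recovery as 2R − 1. An error of 0.1 in R thus moves recovery by twenty percentage points. Resample embryos to get intervals for both ratios and the gap between them.

6. Validate the readout with a transcribed allele that yields no functional protein, which should give roughly 0.5 if recovery depends on feedback. Success here does not clear the mothers. Normalizing to two-copy siblings also removes their influence only if both classes change by the same factor.

7. Hand over the maternally matched ratio with its interval. If the crosses agree within the precision needed to choose lines, say so. If not, send both and state that the paternal deficiency governs the choice.

8. Do not adjust old counts with a factor from another locus. Support for this effect is limited to a single gene and deficiency, with no identified cause and a possible balancer contribution. Here it could be absent or reversed, which step 4 will reveal.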